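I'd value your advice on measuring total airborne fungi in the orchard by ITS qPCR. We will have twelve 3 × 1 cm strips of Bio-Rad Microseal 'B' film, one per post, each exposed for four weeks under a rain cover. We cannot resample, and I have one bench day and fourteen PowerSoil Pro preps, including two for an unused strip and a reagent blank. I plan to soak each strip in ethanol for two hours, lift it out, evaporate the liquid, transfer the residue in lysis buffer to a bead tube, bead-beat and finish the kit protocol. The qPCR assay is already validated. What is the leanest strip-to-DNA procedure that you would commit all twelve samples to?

Start by following the spores. After four weeks they are pressed into an adhesive designed to stay on its backing. Ethanol may swell or soften that adhesive, but we cannot count on it dissolving, and a soak supplies little force to pull particles free. Whatever stays stuck is thrown away with the strip. That loss could vary with spore type and dust load, and neither a validated qPCR nor clean blanks would reveal it.

A stronger solvent might release more, but its effect on this film is uncertain, and evaporation could leave the spores in a gum that is hard to transfer. You have no spare preps to find out. Putting the film itself into the bead tube avoids both the release step and the transfer, and saves hours.

That has its own possible weaknesses. Crowding should be modest, because three square centimetres of thin film occupies little volume. Sticky faces could seal together and shelter the spores, which argues against folding the strip or dropping in a pile of snippets. Standing it along the wall, adhesive inward, keeps the catch exposed and the centre free. Some beads will stick and the glue may cushion impacts, so lysis may be incomplete, but the whole catch at least meets the beads and buffer.

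Adhesive and orchard dust could also carry PCR inhibitors. However, this kit is built to clean up soil, and the film stays behind when you remove the supernatant, so extra purification is hard to justify. Your unused strip and reagent blank already cover background fungal DNA.

Skip the ethanol. Using clean forceps, stand each strip lengthwise against the wall of its PowerSoil Pro bead tube, adhesive inward and unfolded. Add CD1, bead-beat, spin and take the supernatant through the standard protocol, processing both blanks identically. I am fairly confident this risks less loss than soaking and will support comparisons between posts, although absolute recovery remains unmeasured.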